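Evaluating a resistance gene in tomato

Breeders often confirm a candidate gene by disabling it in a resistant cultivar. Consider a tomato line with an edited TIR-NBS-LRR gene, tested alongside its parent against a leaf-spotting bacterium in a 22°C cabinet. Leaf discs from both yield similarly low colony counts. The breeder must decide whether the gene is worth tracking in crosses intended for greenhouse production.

Discarding the gene now would assume that whatever protects the edited plants works at every growing temperature. Arabidopsis shows why that is unsafe. In Col-0, loss of RPS4 can leave resistance to DC3000(avrRps4) intact at 22°C and abolish it at 24°C, making 24°C the informative assay temperature. The cooler plants are covered partly by SNC1, which is specific to that accession.

Evidence is mixed even in Arabidopsis, so any tomato window must be found by trial. Grow and challenge both lines at 22°C and 24°C, recording canopy temperature and matching humidity and illumination. Use bacteria with and without the recognized effector. Protection is the drop in mean log10 count caused by the effector, and the parent's protection minus the edited line's estimates what the gene alone provides.

Where both remain protected, continue in small steps toward greenhouse temperatures, stopping when the parent loses resistance. A reproducible gap argues for keeping the gene. Its absence supports dispensability only in that cultivar over the tested range, as some backups survive warming.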